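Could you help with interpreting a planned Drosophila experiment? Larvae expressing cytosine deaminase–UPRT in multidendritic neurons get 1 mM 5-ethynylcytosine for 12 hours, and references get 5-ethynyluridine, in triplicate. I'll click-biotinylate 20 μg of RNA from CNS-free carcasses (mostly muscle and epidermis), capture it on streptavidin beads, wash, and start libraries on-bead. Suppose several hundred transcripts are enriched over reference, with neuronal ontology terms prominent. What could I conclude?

Multidendritic neurons supply only a tiny share of carcass RNA, and with on-bead library preparation, any untagged RNA that survives the washes gets sequenced too. Could that background produce your result? It would have to favour neuronal transcripts, but RNA sticking to these beads will be mostly from muscle and epidermis, the same tissues that dominate your 5-ethynyluridine reference. Carryover would therefore make the two libraries more alike and shrink the enrichments. It could hide weakly enriched genes or shift individual transcripts, but it is not a plausible source of a broad neuronal signature.

You could conclude that tagging and capture recovered RNA preferentially from the targeted neurons. Transcripts that pass your false discovery threshold across the triplicates are good candidates for multidendritic neuron enrichment, meaning that they make up a larger share of the RNA made and retained over those 12 hours than they do in the carcass overall. Known markers such as ppk should be among them, and the unfamiliar hits are the ones to follow up with in situ hybridisation or reporters.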